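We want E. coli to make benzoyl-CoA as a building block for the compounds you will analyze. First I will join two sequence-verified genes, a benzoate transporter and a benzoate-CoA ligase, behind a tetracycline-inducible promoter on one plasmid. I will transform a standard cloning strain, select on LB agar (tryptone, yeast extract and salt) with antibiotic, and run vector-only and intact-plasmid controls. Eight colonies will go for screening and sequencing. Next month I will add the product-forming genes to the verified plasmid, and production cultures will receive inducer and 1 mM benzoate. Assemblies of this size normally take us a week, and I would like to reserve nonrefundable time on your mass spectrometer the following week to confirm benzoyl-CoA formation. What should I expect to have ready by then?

Joining two verified genes is routine, and eight colonies would normally cover assembly errors. A membrane transporter can burden E. coli, but uninduced expression alone is usually tolerable. The schedule depends more on whether the pathway stays idle while we clone it.

Tetracycline promoters leak a little, and a multicopy plasmid multiplies that leak, so we should expect some transporter and ligase. We add no benzoate to the plates, but tryptone and yeast extract are undefined and may supply traces of it or related aromatic acids. Suppose there were just 1 micromolar. One milliliter would hold a nanomole, and a billion cells have about a microliter of internal volume, so complete capture would give 1 millimolar product. That is comparable to the whole coenzyme A pool, and a young colony has far more medium available per cell.

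Our two genes could make that capture efficient. The transporter brings substrate in, the ligase traps it as a thioester, and until the product-forming genes arrive there is no dedicated route to release the CoA. Native thioesterases may recycle some, but if they fall behind, free CoA drops and growth suffers. Selection would then favor plasmids with a damaged ligase, transporter or promoter. Controls lacking the gene pair would grow normally, while our eight picks could all be empty or mutated. Repeating the assembly on LB would meet the same obstacle.

We should not count on having a verified plasmid, much less benzoyl-CoA samples, by that week. We cannot be sure without knowing the leak and the medium's composition, but the risk of few colonies or defective clones is substantial and could cost several weeks. Our best course is to recover, select and propagate transformants in defined glucose medium with the strain's required supplements, allowing for slower growth. The nonrefundable mass spectrometer booking should wait until whole-plasmid sequencing shows an intact construct in a culture that regrows well.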